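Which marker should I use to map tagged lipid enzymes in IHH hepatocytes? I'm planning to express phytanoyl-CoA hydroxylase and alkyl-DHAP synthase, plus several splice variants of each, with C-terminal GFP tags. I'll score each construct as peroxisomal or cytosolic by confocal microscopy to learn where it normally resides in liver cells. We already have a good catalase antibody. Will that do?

Most people would start with catalase, but it enters peroxisomes by the PTS1 route. Your enzymes use PTS2 and need the receptor PEX7. IHH cells can lack PEX7 despite punctate catalase and normal β-oxidation, so normally peroxisomal enzymes would score as cytosolic.

Only one IHH-A5 stock is known to be affected, so stain yours alongside HepG2 for catalase and peroxisomal thiolase, a PTS2 protein. If both are punctate, proceed once your full-length constructs reach peroxisomes. If only thiolase is diffuse, do the mapping in HepG2 or control skin fibroblasts.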